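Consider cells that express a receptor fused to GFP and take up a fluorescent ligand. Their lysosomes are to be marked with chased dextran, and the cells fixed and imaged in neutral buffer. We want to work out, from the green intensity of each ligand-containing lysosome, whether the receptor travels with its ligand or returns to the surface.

The natural first move is to equate darkness with recycling. But signal is roughly proportional to receptor delivered × fraction of tags intact × fraction of those fluorescing, so zero cannot identify which factor vanished.

Indeed, FcRn-EGFP in fixed HMEC-1 cells can be undetectable in dextran-marked lysosomes yet visible in LAMP-1 compartments after permeabilization. Lingering acid may lower the third factor, or LAMP-1 may include late endosomes where the second remains high.

To cover both possibilities for any receptor, permeabilize with 0.25 mg/mL saponin in neutral PBS, stain for LAMP-1, and score delivery to "late endosomes/lysosomes".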